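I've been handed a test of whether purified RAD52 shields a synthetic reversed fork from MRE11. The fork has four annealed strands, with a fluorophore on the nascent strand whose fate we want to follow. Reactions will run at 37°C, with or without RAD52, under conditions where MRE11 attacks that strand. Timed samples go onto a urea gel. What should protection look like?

I'm equating full-length signal with undamaged material, which fails whenever an intact partner can supply the signal for a damaged one. In fibre assays both nascent strands carry label, so one can keep a tract looking whole. This appears to hide degradation in RAD52-inhibited cells until S1 nuclease removes that strand.

Such masking needs a second labelled strand, and my substrate has none. The gel also separates the strands, so the fluorescent one runs at its own length, whatever becomes of its partner.

I'll load the samples as usual, with no S1 step. Without RAD52 the full-length band should fade, and if RAD52 protects this strand, the band should persist longer.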